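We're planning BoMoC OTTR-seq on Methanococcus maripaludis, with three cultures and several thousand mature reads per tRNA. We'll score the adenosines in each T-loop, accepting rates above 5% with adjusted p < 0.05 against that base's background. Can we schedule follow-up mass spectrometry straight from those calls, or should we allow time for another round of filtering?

Thin coverage often makes such lists unstable, but thousands of reads per tRNA are ample.

Whenever many observations are each allowed to prove a presence, I ask how often background alone would qualify. Wildlife surveys, for instance, fill empty plots with animals when stale droppings occasionally pass as fresh. The trouble requires ordinary material that crosses the line fairly often, as apparently unmodified G and C do at 5% in archaeal OTTR-seq. That is why those bases need a 10% cutoff.

You are scoring only adenosines, whose background is lower. For them, a rate above 5% with your significance test is already the recommended high-confidence rule. Keep that cutoff and book the mass spectrometry, but first check calls beside strong signals for false "shadow" mismatches, remembering that the neighbours m¹I57 and m¹A58 can both be real.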